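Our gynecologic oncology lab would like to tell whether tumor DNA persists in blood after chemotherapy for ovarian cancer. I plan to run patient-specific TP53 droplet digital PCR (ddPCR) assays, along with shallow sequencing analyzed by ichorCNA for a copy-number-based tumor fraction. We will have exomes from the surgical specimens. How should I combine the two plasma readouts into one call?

Don't let a negative TP53 result decide alone. In RAS/BRAF-mutant colorectal cancer with liver metastases, some ddPCR-negative plasma tops 5% by ichorCNA, most likely from real tumor DNA. Should ovarian cancer behave similarly, you would overlook persistence.

Begin by sequencing weakly ddPCR-positive patient samples and healthy samples kept out of your reference panel. See where scores stop falling: some datasets stick near 5%, but many don't. For negatives comfortably above your floor, assay another mutation from the exome. Call matches "detected" and the others "unresolved." Among the remaining negatives, report plateau scores as "unquantifiable" and zeros as "not detected," never "cleared."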